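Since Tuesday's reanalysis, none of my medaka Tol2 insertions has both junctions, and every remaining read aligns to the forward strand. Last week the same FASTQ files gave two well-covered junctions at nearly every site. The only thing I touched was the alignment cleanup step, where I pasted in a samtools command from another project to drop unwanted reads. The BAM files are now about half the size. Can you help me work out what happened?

The pasted command is almost certainly discarding reverse-strand reads. Look for samtools view with -F 16, or a value that includes 16, such as 20 or 2324. That would halve the files, and because reads running outward from the two Tol2 ends align to opposite strands, it removes one junction at every site. With paired reads, -f 32 or -f 99 can have much the same effect.

Run samtools flags followed by your number to decode it, and use samtools view -H to find the recorded command if you no longer have it. To confirm, run samtools view -c -f 16 on both BAMs. Last week's should return about half the reads, and Tuesday's should return zero.

Go back to the unfiltered BAM, or realign the FASTQs, and restore your old command. If that is lost, use samtools view -b -F 260 -o clean.bam input.bam, which drops only unmapped reads and secondary alignments. It keeps supplementary alignments, which can carry split-read junction evidence. Check the pasted line for -q or duplicate filtering too, since either could remove real support.

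Then reindex, regenerate everything made since Tuesday and view a known site in IGV. You should see both junctions overlapping at the 8 bp target site duplication. Your libraries are fine, and nothing needs resequencing.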